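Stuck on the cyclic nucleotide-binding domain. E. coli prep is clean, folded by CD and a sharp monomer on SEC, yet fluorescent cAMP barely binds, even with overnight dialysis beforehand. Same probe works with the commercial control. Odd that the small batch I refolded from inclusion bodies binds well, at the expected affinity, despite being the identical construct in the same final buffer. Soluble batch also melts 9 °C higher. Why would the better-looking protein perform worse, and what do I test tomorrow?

My best bet is that the soluble batch is already full of cAMP from E. coli. These domains can hold it through SEC and dialysis. That would block the probe and explain the extra 9 °C, while refolding would have released it.

Tomorrow I'll compare UV spectra of both batches, expecting A260/A280 near 0.6 for the refolded one and higher for the soluble one. Then I'll boil equal amounts, about 5 nmol each, spin, and check the supernatants at 259 nm, confirming against cAMP by HPLC or LC-MS. I'll also melt both with and without 100 µM cAMP. If I'm right, the refolded protein should move up towards the soluble batch, which should shift much less.

To get apo protein, I'll unfold the soluble prep in 6 M guanidine, remove the nucleotide by desalting or washing on resin while still denatured, and refold by my existing method. Recovered binding and a lower Tm would settle it. If yields are poor, I can try exchanging with excess cGMP, which often binds more weakly and dialyses out, or express in a cyaA deletion strain.

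If no nucleotide turns up, I'll check intact mass for a modification and SEC-MALS for a compact dimer passing as monomer. Meanwhile, the refolded batch is the one to use for binding measurements.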